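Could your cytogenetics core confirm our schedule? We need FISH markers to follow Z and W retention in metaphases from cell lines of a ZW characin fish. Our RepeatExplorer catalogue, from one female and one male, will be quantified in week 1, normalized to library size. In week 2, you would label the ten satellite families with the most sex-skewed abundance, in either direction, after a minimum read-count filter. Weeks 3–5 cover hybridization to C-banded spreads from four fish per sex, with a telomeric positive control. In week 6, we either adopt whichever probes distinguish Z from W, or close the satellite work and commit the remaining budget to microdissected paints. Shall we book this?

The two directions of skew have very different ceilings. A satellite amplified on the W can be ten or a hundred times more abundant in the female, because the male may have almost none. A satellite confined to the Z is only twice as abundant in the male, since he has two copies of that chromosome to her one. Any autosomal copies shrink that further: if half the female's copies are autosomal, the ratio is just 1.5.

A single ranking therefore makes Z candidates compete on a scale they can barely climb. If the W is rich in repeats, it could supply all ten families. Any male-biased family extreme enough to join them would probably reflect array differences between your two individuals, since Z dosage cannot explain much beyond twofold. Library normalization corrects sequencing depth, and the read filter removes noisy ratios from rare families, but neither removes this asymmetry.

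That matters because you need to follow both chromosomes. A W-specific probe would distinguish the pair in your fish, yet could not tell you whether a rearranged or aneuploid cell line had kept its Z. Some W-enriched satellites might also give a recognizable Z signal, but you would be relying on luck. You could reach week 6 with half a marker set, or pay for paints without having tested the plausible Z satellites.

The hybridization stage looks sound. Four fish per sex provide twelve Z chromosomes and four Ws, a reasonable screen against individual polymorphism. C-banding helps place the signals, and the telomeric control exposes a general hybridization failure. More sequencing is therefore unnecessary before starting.

But does a useful probe need to be skewed at all? Read counts sum a family over the whole genome, whereas FISH shows where it sits. Equal blocks at the tip of Z and beside the centromere of W give a ratio of one, yet would identify both chromosomes. Likewise, a W block adding five units to a hundred autosomal units gives only 1.05, however clearly it shows on a spread. No ranking by skew would favor either family, while autosomal differences between your two fish could fill several top places. Such markers may or may not exist in this species, but you risk closing the satellite work without having looked for them.

Book the six weeks with a different week 2 panel. Give five places to skewed families, covering both directions, and five to highly or moderately abundant tandem families chosen regardless of ratio, including those near one. Score arm, position and number of sites in all eight fish. In week 6, adopt any combination that consistently identifies Z and W, and turn to paints only if this mixed panel fails.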